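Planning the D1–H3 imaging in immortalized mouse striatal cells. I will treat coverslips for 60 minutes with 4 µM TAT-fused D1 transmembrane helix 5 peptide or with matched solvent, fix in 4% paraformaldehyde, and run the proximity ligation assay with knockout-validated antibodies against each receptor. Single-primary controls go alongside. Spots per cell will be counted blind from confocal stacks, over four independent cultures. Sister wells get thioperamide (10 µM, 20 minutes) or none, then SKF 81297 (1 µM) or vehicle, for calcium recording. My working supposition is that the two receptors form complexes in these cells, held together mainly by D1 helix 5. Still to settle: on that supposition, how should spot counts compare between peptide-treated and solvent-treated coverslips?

Let's start with what makes a spot. We get one when antibodies on D1 and H3 sit within a few tens of nanometres of each other. If helix 5 supplies the main contact, a free copy in the membrane should compete for its docking surface on H3. Receptors that separate will diffuse apart, and an hour at 4 µM is a reasonable exposure for that exchange, provided the complexes are not unusually long-lived.

Next, we should ask whether a cationic, hydrophobic peptide could change the count regardless of sequence, by disturbing the membrane or driving receptor internalization. To erase or reverse our predicted drop, it would have to create many new close pairs, and to mimic the drop it would have to strip out or scatter a large share of the receptors. Gross effects like these are unlikely at a few micromolar for an hour, and fixation and washing leave little free peptide to interfere with the assay enzymes. Solvent alone cannot exclude them, however, so a TAT-fused D1 helix from outside the proposed interface would help if we later argue backwards from the drop to helix 5 specifically. That affects attribution, while leaving the prediction intact.

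We might also wonder whether separated receptors would stay close enough to score. Some will, by chance or by sharing a membrane domain, but hiding the effect would require crowding to generate most of the signal. That is unlikely at endogenous expression, especially if complexes are present as we suppose.

So we should expect clearly fewer spots per cell on peptide-treated coverslips than on solvent-treated ones, falling toward the single-primary background but probably remaining above it. The supposition gives us the direction without an exact percentage. The calcium wells, which receive no peptide as described, test functional crosstalk separately and do not change this expectation.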